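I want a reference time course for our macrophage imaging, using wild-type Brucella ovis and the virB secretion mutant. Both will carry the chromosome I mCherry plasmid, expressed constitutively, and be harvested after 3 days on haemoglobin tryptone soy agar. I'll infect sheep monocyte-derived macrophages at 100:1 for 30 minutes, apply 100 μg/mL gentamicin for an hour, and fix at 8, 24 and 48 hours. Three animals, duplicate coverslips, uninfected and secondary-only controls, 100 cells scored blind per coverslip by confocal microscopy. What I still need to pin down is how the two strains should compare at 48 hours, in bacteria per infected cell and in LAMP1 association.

Let's ask what separates these strains besides secretion. Both carry mCherry, and making it continuously could slow growth or reduce survival. A shared burden mostly cancels between them, though not perfectly, since only the wild type is expected to multiply much. To erase the comparison, the tag would have to nearly abolish that multiplication. A chromosomally integrated reporter is a low-copy load that Brucella generally tolerates well, so we expect a small effect at most. A viable-count comparison with the untagged parent would only be needed to claim identical growth rates.

Does our counting error cancel? Not entirely, because mCherry can remain visible in recently killed bacteria, and the mutant should have more of those. Cells that clear their infection also drop out of the per-infected-cell average. Both effects flatter the mutant, so they narrow the gap without reversing it. Recording the percentage of cells infected alongside the burden will help us see that.

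The strains otherwise share their agar growth, rough surface, dose and gentamicin exposure, so uptake should be similar, and the 8-hour counts give us a baseline. Both should initially occupy LAMP1-positive compartments. The VirB system then lets surviving wild-type bacteria remodel their vacuoles into an ER-derived replicative niche, while the mutant stays in the lysosomal pathway.

At 48 hours, we therefore expect clearly more wild-type bacteria per infected cell, often in clusters, with most lying outside LAMP1-positive compartments. The virB mutant should appear as a few scattered or degraded bacteria, mostly LAMP1-associated, with counts flat or falling from 8 hours. The strains should look much alike at 8 hours and be diverging by 24, with the exact magnitudes left for your time course to establish. We should score LAMP1 as the fraction of bacteria associated, so that the wild type's greater numbers don't inflate its value.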